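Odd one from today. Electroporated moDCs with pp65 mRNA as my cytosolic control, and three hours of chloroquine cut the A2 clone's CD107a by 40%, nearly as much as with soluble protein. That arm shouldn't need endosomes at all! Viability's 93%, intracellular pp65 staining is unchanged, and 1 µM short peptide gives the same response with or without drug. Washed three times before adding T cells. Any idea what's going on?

My best bet is that chloroquine has lowered surface HLA-A2, which it can do in moDCs within three hours. That could hit both arms, while 1 µM peptide probably still saturates the clone. Carryover is also possible: chloroquine accumulates in acidic compartments and leaks out after washing, so it could reach the clone's granules and affect CD107a.

I'd first stain for HLA-A2 at your assay's dose, timing and DC activation state, comparing background-subtracted fluorescence with vehicle for each donor. Also titrate peptide from 1 µM to 1 pM on mock-electroporated DCs, with and without drug, and compare where the response is submaximal, ideally matching your mRNA arm.

- If A2 falls, it could explain little or all of your 40%. Find a dose that spares it and retest.
- If the curve shifts, test carryover by adding medium conditioned by washed, treated DCs to an untreated, low-peptide coculture. If inhibition transfers, lower the dose or fix the DCs after treatment (0.5% paraformaldehyde for 10 minutes, then quench with glycine and wash).
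- If it shifts but nothing transfers, stain for ICAM-1 too, and find a dose that spares it.
- If A2 is preserved and the curves overlap, suspect reduced loading or export of new complexes, or a real endosomal contribution, since autophagy can deliver cytosolic antigen there. Epoxomicin (around 1 µM, before electroporation) should largely abolish classical processing. An NLV minigene bypasses that processing and may be a cleaner control.

Read IFN-γ alongside, since a CD107a-only drop points toward a granule effect, though inhibition can also fade overnight. If no chloroquine dose separates the arms, try leupeptin, with the same A2 check. For now, don't take the soluble protein inhibition as evidence of endosomal processing.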